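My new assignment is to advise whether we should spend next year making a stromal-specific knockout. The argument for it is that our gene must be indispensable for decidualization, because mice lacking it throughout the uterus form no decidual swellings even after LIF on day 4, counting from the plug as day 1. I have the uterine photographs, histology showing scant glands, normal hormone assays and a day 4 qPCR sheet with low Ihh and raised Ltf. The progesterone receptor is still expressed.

I cannot judge decidualization from uteri in which embryos may never have attached. The qPCR suggests incomplete progesterone priming at the time of injection. If priming is merely slow, we gave LIF too soon, and the case for the new mouse is premature.

I will ask for day 5 mutant RNA and see whether Ihh, Hdc, Fst and Ltf have reached day 4 control values. If so, we should repeat the rescue with 50 µg intraperitoneal LIF at 09:00 on day 5, checking dye bands and COX2 against vehicle on day 6. Then I can compare Bmp2 and Wnt4 between day 7 mutants and day 6 controls.

Even weak decidua at that point might reflect inadequate priming, which diapause lets me test. Both genotypes would be ovariectomized on the morning of day 4 and receive 2 mg progesterone subcutaneously each day from day 5 onward. Day 9 brings 25 ng subcutaneous estradiol and 50 µg LIF. We would score attachment on day 10 and decidualization on days 11 and 13.

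Normal decidua would undercut the claim that the gene is indispensable, while a lasting defect would strengthen it. With precedent from only one line, I cannot predict which we will see. I will recommend holding off on breeding until we know.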